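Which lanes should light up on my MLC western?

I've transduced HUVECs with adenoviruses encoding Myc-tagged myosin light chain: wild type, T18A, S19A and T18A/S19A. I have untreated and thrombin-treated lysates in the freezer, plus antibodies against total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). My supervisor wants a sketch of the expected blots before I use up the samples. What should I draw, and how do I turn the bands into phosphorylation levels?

Best answer: For #3674 after thrombin, draw bands in wild type **and S19A**, leaving T18A and T18A/S19A blank. For pS19, draw bands in wild type and T18A.

The antibody's name suggests that it needs both phosphates, but on a western it also binds S19A carrying only pT18. That threonine remains available to Rho-kinase and other kinases. Read the label literally and you'll report di-phosphorylation in a protein missing one of the two sites. Ordinary lysates give no warning, probably because their mono-phosphorylated MLC mostly carries pS19.

Here is how to get interpretable numbers.

1. Run all four constructs, untreated and treated, with all three antibodies. About three minutes of thrombin should catch peak di-phosphorylation.
2. Add an empty-vector sample to locate endogenous MLC. Don't normalize to that band, as overexpression can lower it.
3. Rerun the lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Unlike standard gels, these resolve zero, one and two phosphates, from bottom to top.
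4. Before transferring, soak the gels for 30 minutes in transfer buffer containing 2 mM EDTA, then for 15 minutes without EDTA.
5. Probe parallel membranes with each antibody. Using Myc-tagged wild type as your reference, confirm that the S19A signal sits at the one-phosphate level and that the double mutant has no phospho-signal.
6. On the total-MLC membrane, divide each form's density by the sum of the three.

If you move on to imaging, validate that separately. This antibody barely stains S19A cells, even when T18 is phosphorylated. For loss-of-function work, choose the double mutant, because either single mutant can still support actin bundling and barrier disruption.

Don't commit to a band intensity in your sketch. The pattern is established only for this antibody in porcine aortic endothelium, so repeat these checks for other cells, antibodies or agonists.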